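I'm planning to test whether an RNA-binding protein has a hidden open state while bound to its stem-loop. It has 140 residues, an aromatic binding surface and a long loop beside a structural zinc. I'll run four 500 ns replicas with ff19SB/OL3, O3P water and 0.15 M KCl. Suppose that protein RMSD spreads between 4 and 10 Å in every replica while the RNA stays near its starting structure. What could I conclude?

You would be treating departure from the starting structure as a discovery, when a model unable to maintain that structure also produces departure. Folds survive on a small margin between self-attraction and solvation. An error in that margin releases the loosest parts first, and it recurs in every replica because they all share the parameters.

In your protein, the long loop could peel away and disturb the zinc site, giving a reproducible "open state" that is really damage. Quiet RNA is no reassurance, since it can look normal while its partner fails.

So that result would not establish an open state. O3P with ff19SB/OL3 can disorganize proteins in these complexes on your timescale, and a high, broad RMSD distribution is a warning sign. An imbalance between protein-water and protein-protein forces is probably responsible, though this hasn't been tested.

Examine per-residue fluctuations and zinc-ligand distances, and watch whether folded units move together or the chain simply frays. Then search with fixed charges and a bonded or restrained zinc, using both ff19SB/OL3 in OPC and ff14SB/OL3 in SPC/E. Record interface and any RNA tertiary contacts from start to finish, because OPC can also break them in microsecond runs. Pursue the opening experimentally if it appears in both setups with the fold preserved.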